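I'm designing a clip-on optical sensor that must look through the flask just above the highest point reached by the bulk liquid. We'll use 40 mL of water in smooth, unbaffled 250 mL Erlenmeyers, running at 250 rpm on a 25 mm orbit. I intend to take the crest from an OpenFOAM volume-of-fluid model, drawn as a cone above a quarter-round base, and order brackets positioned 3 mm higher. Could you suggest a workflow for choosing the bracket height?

Redraw the base so that it runs tangentially into the cone before you take any height from the model. Let α be the cone's lean from vertical, r the corner radius and R the largest inner radius. The arc should cover 90° + α and hand over to the cone at height r(1 + sin α) and radius R − r(1 − cos α).

Your quarter-round version has an abrupt bend there. At your operating point, that bend makes the simulated crest and tail sit low, the worst part of the outline by around 15 mm, and produces an artificial shoulder. A bracket placed from it could put the beam straight through the passing wave. The tangent wall recovers most of the lost height.

Next, trace where liquid fraction equals 0.5 around the flask, at 200 µm intervals from 50 to 1050 µm inside the wall. Pass over nearly flat traces, which show film, and read the crest from the bulk liquid further in.

A few millimetres of crest error may remain, enough to consume your 3 mm clearance. Base the bracket on the tangent model's crest and order it with a slot for vertical adjustment.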